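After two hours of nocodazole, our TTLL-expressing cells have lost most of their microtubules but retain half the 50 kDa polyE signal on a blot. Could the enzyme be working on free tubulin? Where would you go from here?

It could, but the likelier explanation is that tubulin modified before treatment has kept its glutamates. Depolymerisation releases that tubulin into the soluble pool, where it still counts on a whole-cell blot, and two hours may be too short for deglutamylases to clear it. The surviving microtubules could also carry a disproportionate share, as nocodazole-resistant ones are often heavily modified. A third possibility is a comigrating substrate such as NAP1. If you're using TTLL11 in HEK293T cells, it also modifies an unidentified protein between α- and β-tubulin. That doesn't seem to need microtubule binding, so the band might persist in nocodazole.

I'd locate the signal first, then ask whether any of it is new:

- Separate soluble and polymerised tubulin. Extract for 1 to 3 minutes at 37 °C in microtubule-stabilising buffer with about 0.2% Triton, then blot equivalent fractions for polyE and total tubulin. Signal in the insoluble fraction points to surviving polymer, whereas soluble signal could be old or new.
- Depolymerise before the enzyme appears. Chill cells for 30 minutes, rewarm in about 10 µM nocodazole, and then induce expression or transfect mRNA, keeping the drug present. Sample at 0, 4 and 8 h alongside dead-enzyme and vehicle controls, and check TTLL levels. Rising polyE on soluble tubulin with little remaining polymer would support your idea. Avoid overnight treatment, since mitotic arrest complicates the comparison.
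- Confirm that the band is tubulin. Resolve α and β, locate each with its own antibody and measure any polyE band between them separately. Immunoprecipitate tubulin from the soluble fraction and see whether the polyE signal follows it.

Run a lysate dilution series too, since a saturated starting band would make the loss look smaller than it is. PolyE staining of treated cells is also a quick way to spot bright surviving microtubules and centrioles.

If the results point to free tubulin, or you can't control expression timing, test purified enzyme with ATP, magnesium and glutamate on equal amounts of nocodazole-treated dimers and taxol microtubules, around 1 to 2 µM tubulin. Use a poorly modified source such as HeLa tubulin, because brain tubulin is already heavily glutamylated. Compare initial rates, and spin the dimer reaction afterwards to confirm that the product stayed soluble.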